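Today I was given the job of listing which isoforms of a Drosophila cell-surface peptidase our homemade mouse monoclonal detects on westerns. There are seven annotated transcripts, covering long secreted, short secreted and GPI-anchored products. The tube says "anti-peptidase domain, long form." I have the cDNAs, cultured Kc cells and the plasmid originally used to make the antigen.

The antigen plasmid is my best evidence, so I will sequence its whole insert first. Reading "long form" literally could exclude proteins that share the binding site. Reading "peptidase domain" literally could include too many, if the insert continues into a variable tail.

Next I will translate the cDNAs and pool identical products, since seven transcripts need not mean seven proteins. Aligning them to the complete antigen lets me divide it into blocks according to which forms share them. A protein with every block should react, while one with only some needs testing.

I will express tagged versions individually in Kc cells, include empty vector, and put the anchored form's tag ahead of its GPI signal. Then I will probe cells and medium with the monoclonal and rabbit anti-tag in separate colors. Tag without monoclonal signal marks a form that is expressed but unrecognized.

The block common to all positives and missing from all negatives becomes my provisional epitope, pending a deletion test. If everything reacts, I can only place it within shared sequence.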